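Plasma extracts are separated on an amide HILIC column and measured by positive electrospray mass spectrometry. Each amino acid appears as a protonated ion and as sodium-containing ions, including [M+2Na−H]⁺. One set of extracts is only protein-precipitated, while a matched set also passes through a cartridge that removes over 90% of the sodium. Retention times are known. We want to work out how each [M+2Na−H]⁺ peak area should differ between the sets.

To be counted as an adduct, a molecule must survive preparation, become an ion and carry sodium. Roughly, then:

Adduct area ∝ recovery × ionization efficiency × adduct fraction.

Expecting smaller peaks considers only the last factor. Yet sodium elutes as a broad band that also suppresses ionization, almost completely at its apex. Removing most of it restores efficiency while leaving enough to form adducts. Dividing the desalted expression by the untreated one shows that area rises whenever the efficiency gain outweighs the other losses. If efficiency quadrupled and the fraction halved at equal recovery, area would double.

Position therefore guides the prediction. Locate sodium by its formate cluster at m/z 226.95. Expect larger [M+2Na−H]⁺ areas for polar amino acids eluting after it, and smaller areas only for the earliest, least polar ones, such as phenylalanine, leucine and tryptophan. Valine may stay level. The evidence is thin, the mechanism is unproven, and polarity is entangled with retention, so test the prediction:

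1. Precipitate 100 µL of plasma with 300 µL of cold acetonitrile.
2. Load the supernatant onto a conditioned 30 mg mixed-mode strong cation exchanger, saving the flow-through.
3. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, each containing 0.0125% ammonium hydroxide. Concentrated ammonium buffer would release sodium.
4. Pool all three fractions, dry, and redissolve in 100 µL of 90% acetonitrile.
5. Compare absolute areas with precipitated-only extracts, treating adducts and protonated ions separately.
6. Infuse labelled analytes post-column while injecting both extracts and solvent. Plot 100 × (extract signal / blank signal) − 100 for each ion. Negative values mean suppression, so compare extracts at each retention time.
7. Spike eight levels and require five or more within ±15% of nominal, since adducts can saturate.

The other factors can also worsen. Choline and thiamine may be almost wholly retained, and arginine partly. Plasticizers can suppress early peaks, which calls for an extraction blank.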